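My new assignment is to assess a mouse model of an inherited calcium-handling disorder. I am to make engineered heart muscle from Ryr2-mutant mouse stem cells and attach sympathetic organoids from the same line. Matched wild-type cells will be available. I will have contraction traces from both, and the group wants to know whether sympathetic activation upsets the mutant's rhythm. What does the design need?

Each trace will show the muscle's own rhythm as modified by whatever reaches it from the bath and the nerves. If I add isoprenaline, I am recording a response to beta-receptor stimulation. That need not match what happens when the neurons fire.

The distinction matters in human engineered muscle where both muscle and organoid carry certain KCNH2 loss-of-function variants. There, isoprenaline only quickens the beat, while nicotine under atropine makes it irregular. Nobody knows why they differ. I have another gene and another species, so isoprenaline might be enough here, but I need to run both to find out.

First, I will prepare innervated mutant tissue, innervated wild-type tissue and mutant muscle without neurons. I will take a resting trace from each at the calcium level that yields half-maximal force.

Second, both innervated groups will get 30 µM nicotine under 100 nM atropine, with 1 µM isoprenaline as a separate challenge. Those concentrations come from human tissue, which makes my next check especially useful.

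Third, I will confirm that nicotine under atropine accelerates the innervated wild type and that propranolol undoes it. Without that evidence of coupling, a quiet mutant trace tells me little. About 30% of the human preparations don't respond, and I will have to learn the fraction for mine.

Fourth, I will take the standard deviation of beat-to-beat intervals over the initial 30 seconds and set it against baseline and the other genotype. I will also look for extra beats by eye, since a shifting rate changes the spread.

Fifth, the neuron-free mutants will get nicotine and atropine. They may already beat unevenly, so only deterioration from their own resting traces would point to direct drug action.

I am booking both challenges. If only the innervated mutants on nicotine lose their rhythm, the neurons stay in our model.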